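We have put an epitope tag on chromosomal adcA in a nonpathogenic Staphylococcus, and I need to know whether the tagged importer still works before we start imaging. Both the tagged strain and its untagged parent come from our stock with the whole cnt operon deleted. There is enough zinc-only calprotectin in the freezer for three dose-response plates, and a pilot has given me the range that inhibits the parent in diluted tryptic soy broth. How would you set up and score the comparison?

Growth under calprotectin reflects all the zinc uptake routes a cell can use in the metal environment that the protein creates. This matters when AdcA shares the work with a broad-spectrum metallophore. The zinc-only variant leaves manganese and iron free, apparently hindering the metallophore route, so AdcA can look more important than it would against wild-type protein.

Both of your strains lack cnt, so that route is already gone whichever protein you add. Use the variant you have.

Grow the two strains side by side in one batch of medium, starting at equal densities. Cover your pilot range from no inhibition to strong inhibition, include untreated wells and blanks, and start each plate from independent cultures. From the blank-corrected optical densities, calculate R = treated/untreated for each strain. Then score the cost of the tag at each dose as 1 − R(tagged)/R(untagged).

Values close to zero at partly inhibitory doses mean that the tagged importer supports growth normally in this assay. Consistently positive values suggest that the tag impairs its function or abundance, in which case try another position.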